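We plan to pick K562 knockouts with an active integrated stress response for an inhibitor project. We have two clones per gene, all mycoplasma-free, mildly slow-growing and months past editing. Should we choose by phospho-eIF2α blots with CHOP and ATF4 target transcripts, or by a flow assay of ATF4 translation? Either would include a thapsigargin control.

Those months matter, because reactions to an unrelenting stimulus tend to wear off, probably as the system adjusts. Fruit flies whose egg development stalls in the cold can restart it without being warmed. With gene loss as their endless winter, your clones may have muted their markers, and you could throw away useful lines.

Choose flow. Blots and transcripts can stay flat during low, chronic activation, even when thapsigargin lights them up, whereas ATF4 translation can remain raised, though the evidence is sparse. Read a red reporter behind ATF4's upstream open reading frames against GFP from a matching promoter, on four days. Keep knockouts whose clones both exceed the parental ratio and move back toward it with ISRIB (500 nM, 24 hours) and with genetic rescue.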